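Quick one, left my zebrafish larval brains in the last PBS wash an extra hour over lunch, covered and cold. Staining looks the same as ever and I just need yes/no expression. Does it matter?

No, it doesn't matter. An extra hour in cold, covered PBS is harmless for fixed larval brains, and many protocols leave them in that wash overnight. Your staining looks the same as ever, so go ahead and mount, image and score expression against your usual controls. There's no need to repeat anything.

If you need a longer break another time, the last wash is a good place to stop. Keep the brains submerged and dark at 4°C, and add 0.02% sodium azide if they'll sit for more than a few days, unless a peroxidase step is still to come.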